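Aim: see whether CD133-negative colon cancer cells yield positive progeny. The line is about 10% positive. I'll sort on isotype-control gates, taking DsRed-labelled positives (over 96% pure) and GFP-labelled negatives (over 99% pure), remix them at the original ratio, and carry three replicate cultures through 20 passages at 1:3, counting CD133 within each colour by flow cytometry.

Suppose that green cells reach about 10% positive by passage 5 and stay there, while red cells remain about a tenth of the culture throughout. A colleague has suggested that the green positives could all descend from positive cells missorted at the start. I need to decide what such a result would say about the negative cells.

The telling detail is that red cells stay at a tenth of the culture. They show how sorted positives and their descendants grow in the same flask as the negatives, and they have no net advantage.

Missorted positives make up less than 1% of the starting green cells. To supply 10% by passage 5, they would need to gain at least tenfold on their neighbours in roughly eight population doublings, even if all their progeny stayed positive. Red positives would share that advantage, and would then have expanded to half the culture or more. Since they have not, the contaminants' descendants should still be around 1% of green cells at most, far too few to explain the result. A lasting growth advantage would also keep pushing the green positive fraction upwards, whereas it holds steady through passage 20.

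Missorting therefore does not account for this pattern. If all three cultures agree, I will conclude that cells sorted as CD133-negative give rise to positive progeny, restoring the parental proportion of about 10% within five passages.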